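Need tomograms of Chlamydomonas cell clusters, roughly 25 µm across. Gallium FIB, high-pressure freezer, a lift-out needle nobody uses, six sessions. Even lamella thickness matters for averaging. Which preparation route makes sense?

I'd use the waffle method: high-pressure freeze the clusters on a grid and mill them in place. At 25 µm they're too thick to plunge freeze reliably, and learning lift-out could consume all six sessions.

- Freeze a concentrated slurry on a 200 mesh grid between flat, polished planchettes coated with 1-hexadecene. The bars give roughly 20 to 25 µm of depth, so add a spacer if clusters get squashed.
- Locate clusters by chlorophyll fluorescence if you have a cryo light microscope.
- Sputter and GIS coat, trench at 7 to 15 nA, clear underneath, and recoat the leading edge.
- Cut a stress relief notch and thin a 10 to 12 µm window at about 20°, stepping from 1 nA to 100 pA.
- For even thickness, polish to 150 to 200 nm at 30 pA with about 0.5° of overtilt.

Spend one session on test lamellae and check vitrification in the TEM, one on adjustments, and four on production, expecting a handful of lamellae each. If the ice is crystalline, try 10 to 20% dextran.

Serial lift-out is better only if clusters are scarce or won't survive waffling, and you can borrow an experienced operator. If cell contacts don't matter, plunge freezing dissociated cells is much faster.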